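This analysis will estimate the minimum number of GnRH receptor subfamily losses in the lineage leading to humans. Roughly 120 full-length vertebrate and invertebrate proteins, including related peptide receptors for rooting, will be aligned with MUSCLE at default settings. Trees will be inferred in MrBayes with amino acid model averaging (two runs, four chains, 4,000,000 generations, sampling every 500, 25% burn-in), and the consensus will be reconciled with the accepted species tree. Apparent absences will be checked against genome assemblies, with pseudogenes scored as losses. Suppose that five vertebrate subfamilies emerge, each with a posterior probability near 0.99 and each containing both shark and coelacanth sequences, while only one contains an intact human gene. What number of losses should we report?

If the final count were wrong despite strong support, the fault would probably lie in treating each clade as a separate ancestral gene. One route is that the chains remain near their starting trees and give misleading posterior probabilities. Four million generations is reasonable for 120 proteins, however, and two independent runs are unlikely to settle on the same five false clades, each spanning sharks and coelacanths. Split frequencies and likelihood traces would normally expose such trouble. Poor mixing among the deepest branches is more plausible, but their order does not affect this count.

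A fault that convergence checks cannot see is misalignment of the variable termini and loops, since both runs share one alignment. To change the answer, it would have to split or merge whole subfamilies. That is unlikely with seven conserved transmembrane helices anchoring the alignment and the same distant lineages recurring in every clade.

The presence of shark and coelacanth sequences places all five subfamilies in the common ancestor of living jawed vertebrates, and therefore in human ancestry. With absences checked against assemblies, the number to report is a minimum of four subfamily losses, including any now represented by a human pseudogene.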